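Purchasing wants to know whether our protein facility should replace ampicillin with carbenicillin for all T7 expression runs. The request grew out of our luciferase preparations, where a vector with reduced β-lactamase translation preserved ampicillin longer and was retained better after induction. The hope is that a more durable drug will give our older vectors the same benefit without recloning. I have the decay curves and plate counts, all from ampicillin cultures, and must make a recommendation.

This purchase assumes that the surviving drug caused the better retention. Our records cannot show that, because the new vector also spends less on its marker. Most production may happen after selection has ended, so lower burden is my leading hypothesis. Changing antibiotics would not reproduce that saving.

Before ordering, I will run both vectors with and without ampicillin, each with and without inducer. From induction through overnight, I will periodically divide colonies on selective plates by those on plain plates, using a dose that kills the host but recovers both constructs fully. I will also measure when the medium stops inhibiting the host.

The deciding quantity is new-vector retention minus old-vector retention. If it collapses without ampicillin, selection matters and the proposal gains support. If it stays similar, the luciferase data give no reason to switch, and recloning is the more direct route.

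A stable or replenished antibiotic could still help by maintaining selection. I would test carbenicillin directly on our older vectors before recommending it on those grounds.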